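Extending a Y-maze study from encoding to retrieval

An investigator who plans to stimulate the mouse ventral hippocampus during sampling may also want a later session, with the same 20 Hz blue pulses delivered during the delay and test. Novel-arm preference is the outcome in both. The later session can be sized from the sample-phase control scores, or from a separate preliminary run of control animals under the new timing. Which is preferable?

Choose the preliminary run. Controls that prefer the novel arm after first-session, sample-phase light score at chance in a repeat session lit during the delay and test. Illumination is the probable cause, and repeated testing a less likely one. The earlier baseline therefore overstates power, since a preference that is absent cannot be reduced.

Give tethered, opsin-free mice the maze history planned for the main cohort. Test them in parallel under the new timing, some with the laser on and some with it off, and compare novel-arm time with 50% of goal-arm time.

A loss confined to the illuminated group implicates light. Covering the implant and connector is the first thing to try, and a fresh pilot must show whether it works. A loss in both groups directs attention to the assay, tether or retesting, after which the light still needs checking.

Adopt the schedule only when illuminated controls are clearly above chance, and base power on their margin. Otherwise redesign, for instance around first-session, sample-phase stimulation, which addresses encoding.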